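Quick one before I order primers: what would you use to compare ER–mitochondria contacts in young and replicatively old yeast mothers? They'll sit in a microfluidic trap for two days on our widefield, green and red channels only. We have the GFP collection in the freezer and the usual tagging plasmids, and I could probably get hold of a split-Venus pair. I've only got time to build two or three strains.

I'd use Mdm34-GFP from your collection and add a red mitochondrial marker, such as matrix-targeted mCherry. Build Mdm12-GFP the same way as confirmation, and check that both have tubular mitochondria and grow on glycerol. I'd pass over Mmm1-GFP, which in some cells can form puncta away from mitochondria and the other ERMES subunits, even when growth is normal. Skip split Venus, because its essentially irreversible assembly can stabilize contacts and accumulate with age.

Tom70-mCherry is a simple PCR-tagged alternative to the matrix marker that doesn't need membrane potential for import, although its level can fall with age.

Take brightfield every 10 minutes to count buds, and fluorescence stacks at 0.5 µm spacing every two to four hours. Check lifespan against brightfield-only positions.

Compare puncta number and intensity per mitochondrial volume within each mother, since old cells enlarge and their mitochondria fragment. This reports ERMES specifically, so spend any third strain on Ltc1-GFP, scoring only its mitochondrial puncta.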